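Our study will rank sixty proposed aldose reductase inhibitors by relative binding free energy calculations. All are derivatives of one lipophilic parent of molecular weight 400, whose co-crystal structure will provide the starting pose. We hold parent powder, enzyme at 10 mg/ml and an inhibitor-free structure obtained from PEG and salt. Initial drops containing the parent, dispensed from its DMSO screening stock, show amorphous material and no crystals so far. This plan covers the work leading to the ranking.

Every calculated ranking will inherit errors in the parent's pose, so obtaining a verified complex takes priority. The amorphous material may be the parent itself. DMSO keeps it dissolved in the tube but loses that ability when diluted into a salty drop. Screening more reservoirs with that stock could repeat the failure, while lowering the dose could leave the site partly vacant. We will therefore vary the stock solvent first.

1. We will prepare 1 ml of vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water.

2. Dry parent will be dissolved in it at 10 mM. Dividing 100,000 by the molecular weight gives the volume per milligram, here 250 µl. A matching stock will be made in DMSO.

3. We will combine 1 µl enzyme with 1 µl reservoir, add 0.2 µl stock, and equilibrate against the established reservoir. Stock components are diluted by 0.2/2.2, giving about 0.9 mM parent and, with the new vehicle, 2.3% Cremophor, 2.2% ethanol and 3.6% PEG 400.

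4. Each solvent will have two controls. Precipitation in a drop lacking enzyme will point to insoluble parent. Precipitation in a drop lacking parent will suggest that the vehicle or reservoir is unsuitable for the enzyme.

5. We will choose the solvent from its behavior in these drops, staying with DMSO if it delivers bound crystals. The alternative rests on limited qualitative evidence. It probably acts through micelles, but neither that mechanism nor the best proportions have been established.

6. We will collect diffraction data and calculate an omit map. Micelles can lower the free ligand concentration, and even excellent crystals may lack the parent.

7. The sixty derivatives will be aligned to the parent and ranked only when that map defines its orientation. Until then, any ranking from a docked pose will be labeled provisional.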